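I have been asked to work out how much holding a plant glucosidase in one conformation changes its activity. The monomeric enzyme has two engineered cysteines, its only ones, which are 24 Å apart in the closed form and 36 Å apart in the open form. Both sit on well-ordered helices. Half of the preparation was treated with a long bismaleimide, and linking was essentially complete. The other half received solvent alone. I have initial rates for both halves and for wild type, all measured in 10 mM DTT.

My answer will be a ratio, so I should first ask whether the denominator represents unlocked enzyme. That becomes doubtful when engineered cysteines lie about 4 Å apart. Such a pair can form a disulfide unaided, trap the same shape as the crosslinker, and apparently persist in 10 mM DTT. With that geometry I would expect an already locked control and would titrate reductant beside the crosslinked sample.

These cysteines, however, are 24 Å apart even in the closed form, and neither is on a floppy loop. A sulfur–sulfur bond is only about 2 Å long, so the folded enzyme cannot bridge the gap without the linker. The solvent-treated half is a suitable baseline, and the ordinary buffer is enough.

I will divide each initial rate by its enzyme concentration, then divide the crosslinked value by the solvent-treated value at the same substrate concentration. The replicates will give the uncertainty. Separately, I will compare the solvent-treated mutant with wild type to see whether the substitutions themselves affect catalysis.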